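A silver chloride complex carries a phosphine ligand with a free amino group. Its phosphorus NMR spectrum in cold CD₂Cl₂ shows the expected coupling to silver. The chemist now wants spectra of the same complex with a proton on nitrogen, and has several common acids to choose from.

The usual choice is a strong acid with a weakly coordinating anion, but this overlooks how readily silver leaves phosphorus. Released phosphine takes a proton, AgCl precipitates, and precipitation pulls the reaction onward. Triflic acid therefore gives phosphonium salt even when cold. HBF₄ probably does too, though it is untested.

It follows that the anion must keep silver dissolved and bound. Chloride apparently does so by forming a dichloroargentate, whose charge balances the ammonium group. Add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) at dry ice temperature, and acquire at −70 °C.

Both silver isotopes have spin ½, so bound phosphorus should remain a doublet under proton decoupling, whereas phosphonium becomes a singlet. Broad lines can hide that splitting. Warm a featureless signal to −60 °C and then −50 °C, but no further, since decomposition follows. Confirm the N–H by ¹H–¹⁵N HSQC.

The zwitterion assignment rests on calculations and the evidence covers one ligand, so establish your own temperature window.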